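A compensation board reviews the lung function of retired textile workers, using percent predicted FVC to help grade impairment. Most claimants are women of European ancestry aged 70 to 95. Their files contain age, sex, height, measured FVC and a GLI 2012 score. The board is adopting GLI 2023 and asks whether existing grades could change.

A pooled reference that gives each group one weight across all ages can absorb shifts in group membership into its age curve.

**Must the new prediction lie among the old group predictions?**

No, because it comes from a fresh fit. Europeans have the largest predicted volumes and dominate the oldest weighted GLI 2023 data, which apparently makes decline look slower. That cause has not been confirmed by refitting, but anyone can verify the overshoot by evaluating the equations.

**Which claimants will score lower?**

At average height, women beyond about 78 and men beyond about 91 will, because their GLI 2023 prediction exceeds even the 2012 European value. Taller claimants reach that point sooner. Younger claimants gain, and those near it barely move.

**What should the board calculate?**

It should obtain both predicted volumes for every claimant, multiply the existing percentage by old prediction / new prediction, and reapply its grade boundaries. Where grades differ, it should show both. Neither reference has much data on the very old, so which grade better reflects impairment is uncertain.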